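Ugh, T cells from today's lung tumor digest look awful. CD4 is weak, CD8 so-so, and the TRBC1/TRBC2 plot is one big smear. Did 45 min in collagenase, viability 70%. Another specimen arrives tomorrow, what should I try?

Try a shorter, gentler digest and a cleaner stain. My best bet is that contaminating proteases in the collagenase are clipping CD4 and, to a lesser extent, CD8. The TRBC smear may owe more to dead cells and sticky, autofluorescent lung macrophages, with reduced TCR on tumor T cells contributing.

If you can, test this today. Incubate PBMCs for 45 minutes at 37°C with and without today's enzyme mix, then wash and stain. If the enzyme reproduces the problem, change the digest first. Also regate today's file on live, single, CD45-bright, low side scatter, CD3-positive cells. If two TRBC populations emerge, background was the main cause of the smear.

For tomorrow, I'd do this:

- Mince finely and save the cells released before adding enzyme, as an undigested comparison and backup.
- Digest for 20 to 30 minutes at 37°C in about 1 mg/mL collagenase IV or D with 50 to 100 µg/mL DNase I. Avoid dispase and trypsin. Stop with cold medium containing 10% serum, filter at 70 µm and wash twice.
- If there is heavy debris and you have cells to spare, clean up over Ficoll.
- Use a viability dye, Fc block and a CD14 dump channel. Stain about a million cells per 100 µL, with untreated PBMCs alongside. If those smear too, check titration, compensation and competition between the CD3 and TRBC antibodies. If only TRBC2 stays dim, compare another clone on PBMCs, since some, such as SAM.2, can miss positive cells, though this varies between labs.
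- Rest half the suspension overnight in complete medium at 37°C without stimulation, so clipped proteins can return. This may also rescue today's leftovers, though subset proportions can shift.

If CD4 stays weak, try another antibody clone or use the mechanically released cells, accepting a lower yield. CD3-positive, CD8-negative gating is a rough fallback, but includes γδ and other double-negative cells. I wouldn't report a TRBC ratio from any sample that remains a smear, or count its TRBC1-negative cells as TRBC2, since they may simply have lost surface TCR.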